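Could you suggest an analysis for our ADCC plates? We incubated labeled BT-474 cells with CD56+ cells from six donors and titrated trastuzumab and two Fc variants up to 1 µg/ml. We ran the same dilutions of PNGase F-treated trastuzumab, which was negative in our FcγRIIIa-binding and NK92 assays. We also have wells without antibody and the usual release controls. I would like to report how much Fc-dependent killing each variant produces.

The usual approach is to subtract the deglycosylated control, but that can remove real Fc-dependent killing. Primary CD56+ cells are far more sensitive than NK92 cells, and your control may reach about 40% of the parent's lysis at 1 µg/ml.

For each donor, calculate specific lysis as 100 × (sample − spontaneous)/(maximum − spontaneous). Subtract only the lysis from effectors plus targets without antibody. Then plot the PNGase F-treated series as a weakened antibody, allowing for a rightward shift of roughly 200-fold. Call it silent only at doses where it matches that donor's baseline.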